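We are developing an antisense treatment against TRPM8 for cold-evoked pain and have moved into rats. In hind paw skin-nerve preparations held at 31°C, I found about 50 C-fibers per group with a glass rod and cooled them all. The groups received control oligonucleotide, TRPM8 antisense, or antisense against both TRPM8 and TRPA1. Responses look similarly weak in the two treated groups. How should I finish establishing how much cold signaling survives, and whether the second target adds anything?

Add a separate search with ice, from a warmer baseline, in all three groups. A class never seen among n units could still form roughly 3/n of the population, or 6% here. Scarce fibers that fire strongly can therefore escape your sample even if they respond to the rod, making treatments look equivalent and more complete than they are.

Keep the rod sample as your only source for the percentage of responders, and proceed as follows.

1. Raise the bath to 33–35°C and speed up perfusion for quick rewarming. Holding at 31°C may conceal fibers with thresholds nearby.
2. Tease filaments down until each has C-fiber activity and one to five mechanical fields. Use those to set a gain that reveals small spikes.
3. Move a 1 cm³ ice cube slowly just over the corium, never touching it. Listen for prompt, brisk firing that ends soon after withdrawal.
4. Ring the spot, verify a single unit and allow rewarming. Then cool to about 7°C over 60 seconds.
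5. Check mechanical sensitivity, because ice locates both nociceptors and pure thermoreceptors.
6. Record every filament, including negative and multi-unit ones, and report positives divided by filaments tested. Budget at least 100 per treated group, with comparable effort in controls.

Measure spike count, peak rate, threshold and static fraction, meaning near-plateau spikes divided by all spikes. Take that window from your temperature trace, for example seconds 16–60. Rapidly adapting fibers will have a low fraction.

Ice favors strong responders, so plot the searches separately before pooling. Collect rod-found units at the new baseline too, or holding temperature will confound the comparison. Matching conduction velocities and von Frey thresholds cannot show that sampling was complete.

Call a class depleted only after similar search effort. Counts will probably be small and merely suggestive, so check channel dependence with antagonists.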